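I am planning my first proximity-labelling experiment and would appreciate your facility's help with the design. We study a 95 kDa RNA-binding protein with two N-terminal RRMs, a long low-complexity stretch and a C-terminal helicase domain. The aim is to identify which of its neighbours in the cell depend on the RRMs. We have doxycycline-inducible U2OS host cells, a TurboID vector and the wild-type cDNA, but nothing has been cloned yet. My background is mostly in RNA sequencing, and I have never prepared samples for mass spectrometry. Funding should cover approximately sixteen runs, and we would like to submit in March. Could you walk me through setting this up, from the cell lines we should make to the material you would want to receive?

I'd make wild type against a clean RRM deletion your main comparison, using four conditions in four biological replicates.

1. Make inducible TurboID fusions of wild type, the deletion and an RNA-binding mutant (exposed RNP aromatics changed to alanine in both RRMs), plus TurboID alone, localised to the same compartment. Delete both RRMs at the edges of their predicted folds, keeping the whole low-complexity stretch, which may recruit its own partners. The point mutant helps separate RNA binding from other RRM contacts.
2. Pilot both tag positions with wild type, using a flexible linker and epitope tag. I'd favour the C terminus, away from the RRMs.
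3. Select stable pools and titrate doxycycline (roughly 10 to 1,000 ng/ml for 24 hours) to matched, near-endogenous expression. Image every line, because RRM mutants can relocate or form condensates, changing their neighbours indirectly.
4. Start with 50 µM biotin for 15 minutes, checking labelling by streptavidin blot.
5. Use one 15 cm dish per sample, preparing replicates on separate days with all conditions together. Wash five times in cold PBS, since free biotin competes for beads.
6. Send snap-frozen pellets on dry ice, with your blots, images and sample sheet. Agree streptavidin enrichment and digestion with us beforehand.

Allow about three months for lines and pilots, and confirm our queue for March. As with RNA sequencing, you'll test differential abundance, here each mutant against wild type, adjusted for bait levels. Don't count neighbours lost only with the point mutant as RRM dependent, since mutated domains may disturb the rest of the protein.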